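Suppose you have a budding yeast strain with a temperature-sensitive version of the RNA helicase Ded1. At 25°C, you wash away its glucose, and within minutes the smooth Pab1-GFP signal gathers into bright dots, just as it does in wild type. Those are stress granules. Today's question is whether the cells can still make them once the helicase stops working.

How long would you heat them? Many of you will say an hour at 37°C, to be safe. Yet that hour can leave even wild type poor at making granules. So have your medium waiting at 37°C, give both strains about ten minutes in it, and then withdraw glucose for ten more. If the allele needs longer, try an hour at 33°C. This advice rests on limited evidence, so compare your warmed wild type with unwarmed cells. Too few dots? Back off the heat. Waiting longer without glucose may only let the granules disperse.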